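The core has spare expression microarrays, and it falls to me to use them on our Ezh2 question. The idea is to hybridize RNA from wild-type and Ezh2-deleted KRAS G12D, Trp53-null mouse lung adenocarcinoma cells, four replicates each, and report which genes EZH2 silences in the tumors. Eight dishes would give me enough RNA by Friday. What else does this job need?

It needs different RNA, because an array only reports what the cells were doing at harvest. In this cancer, deleting Ezh2 raises Hox genes in monolayers, yet they stay silent in tumoroids and tumors. Many signatures even reverse direction. My eight dishes would put genes in the report that the tumors never turn on.

Tumoroids track tumors more closely, so I'll grow both genotypes in Matrigel on Transwell inserts for 10–14 days. I'll also extract RNA from cells freshly sorted out of wild-type and null tumors. Each null gets compared with wild type from the same kind of sample.

A gene makes my list if it rises in both comparisons, with log fold change above 0.5 and FDR below 0.05. I should warn everyone to expect only a handful. Foxp2 goes up in dishes, tumoroids and tumors alike, so it will be my positive control instead of Hox.

I'll give up Friday's slot and book sixteen arrays, eight for tumoroids and eight for sorted cells.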